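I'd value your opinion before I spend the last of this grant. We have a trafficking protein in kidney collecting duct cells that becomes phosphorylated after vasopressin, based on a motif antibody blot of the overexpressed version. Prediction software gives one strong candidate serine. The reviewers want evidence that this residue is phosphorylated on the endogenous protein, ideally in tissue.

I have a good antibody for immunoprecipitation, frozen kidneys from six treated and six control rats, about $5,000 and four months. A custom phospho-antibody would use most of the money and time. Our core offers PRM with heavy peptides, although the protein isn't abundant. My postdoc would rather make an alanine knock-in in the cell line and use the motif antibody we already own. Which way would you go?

I'd go with immunoprecipitation and PRM, because it can identify that residue on the endogenous protein in tissue. The knock-in would at best show that the motif signal depends on that serine in cultured cells, and a custom antibody could consume everything and still fail.

First, spend two weeks testing an alanine mutant in your overexpression system, with and without vasopressin, since the site is only a prediction. Don't abandon the serine if the band persists. Antibodies against basic motifs also detect partial matches that software scores poorly, so removing the signal can take several substitutions together. The knock-in could be just as ambiguous. Meanwhile, have the core check the expected peptide, as trypsin often cuts basic motifs awkwardly and you may need another protease.

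Then put roughly $1,000 into a pilot, using stimulated and unstimulated overexpressing cells to establish detection and look for other responsive sites, followed by spare treated kidney. Order heavy phosphorylated and unphosphorylated peptides as soon as you know which form appears, allowing four to six weeks. Enrich for collecting ducts by dissecting medulla without thawing, provided your protein is expressed there, and start with several milligrams of lysate containing phosphatase inhibitors.

If that works, run all twelve, normalising to unmodified peptides from the same protein and requiring fragment ions that localise the phosphate. If the signal is weak, add phosphopeptide enrichment or pool animals, accepting weaker statistics.

If tissue detection has failed by month two, use PRM on endogenous protein from the cell line, plus a motif blot of kidney IPs, though that blot won't identify the residue. Your postdoc's knock-in is the better investment when you come to test function.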